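One jerky frame in a worm video can convince a computer that the animal has changed its behaviour. The model assumes bell-shaped noise, under which extreme values hardly ever occur, so it explains the outlier by switching states. Long bouts get chopped into short ones.

Now consider probing an artery with a tiny tip to measure its sugary coat. If your model insists that every spot is coated, bare spots come back as a short coat on a stiff cell. Both models, forbidden the true explanation, supply another.

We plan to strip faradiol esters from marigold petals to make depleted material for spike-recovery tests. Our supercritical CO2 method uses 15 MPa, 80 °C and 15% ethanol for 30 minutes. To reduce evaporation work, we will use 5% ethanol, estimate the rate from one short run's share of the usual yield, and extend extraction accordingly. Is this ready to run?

Ask what our calculation is forbidden to say. It cannot change the final amount, so it must blame any shortfall on speed. That amount is our compulsory coat, and the slow rate could be as artificial as the worm's switches. We might call petals depleted while they still hold plenty of ester.

With less ethanol, yield can settle at a lower plateau, possibly because the tissue retains solute. Doubling an already flattened run adds only about a tenth. Yet findings are mixed, and some weaker extractions nearly catch up. So first collect fractions for at least an hour under both conditions, and fit separate plateaus. Re-extract the weaker run's residue with 15% ethanol. Adopt the longer run only if its own curve approaches the stronger one and little more comes out.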